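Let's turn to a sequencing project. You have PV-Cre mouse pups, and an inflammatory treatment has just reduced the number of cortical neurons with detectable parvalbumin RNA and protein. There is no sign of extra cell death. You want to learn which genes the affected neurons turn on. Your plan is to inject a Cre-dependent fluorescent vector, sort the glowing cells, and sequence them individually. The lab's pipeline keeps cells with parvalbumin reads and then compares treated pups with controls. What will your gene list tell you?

It will mostly describe the cells that kept their marker. A neuron that recently lost parvalbumin can still contain Cre, so it can light up and be sorted, only for your pipeline to throw it away. You could badly underestimate the response.

So begin with a Cre antibody. Take treated and control pups at the injection age, and stain for Cre alongside parvalbumin protein, and separately alongside its RNA. In each pup, calculate the share of Cre-positive cells that lack the marker. If that share rises while total Cre counts hold steady, you can reach affected neurons without a reporter allele.

Inject promptly with a herpes simplex vector, which labels in about three days, and use Cre-negative pups to measure leak. Now remove the parvalbumin filter. Keep every labeled cell of good quality, classify it afterward, and compare expression with animals as your replicates.

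We have only limited neonatal evidence here, and nobody knows how long the Cre stays. If your stain shows it has gone, move the injection earlier.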